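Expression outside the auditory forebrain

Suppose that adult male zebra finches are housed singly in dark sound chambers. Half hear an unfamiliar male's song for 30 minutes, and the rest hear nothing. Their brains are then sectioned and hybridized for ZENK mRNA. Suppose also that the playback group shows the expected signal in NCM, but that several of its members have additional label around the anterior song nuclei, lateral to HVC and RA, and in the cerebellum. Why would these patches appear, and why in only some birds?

This is the pattern that hopping produces. Song can make birds hop even in complete darkness, and hopping induces ZENK in these places without any need for hearing or vision. A comparison of song with silence can therefore make movement areas look auditory. The birds with extra label probably moved, although sections alone cannot establish that.

Repeat the experiment with both groups filmed under infrared. During normal waking hours, allow 2–3 hours of settling in darkness, then give 30 minutes of song or silence with the lights off. Score movement before viewing any sections. There is no established numerical cutoff for stillness, so choose one and apply it to both groups. Compare awake, still listeners with still controls, and analyze movers separately. Still listeners keep their auditory induction and show no detectable increase in most movement areas. This selection costs animals and may favor less responsive ones.

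Call a patch hearing-responsive if still listeners exceed still controls. If it rises only in movers, add a movement-only group before assigning it a function.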